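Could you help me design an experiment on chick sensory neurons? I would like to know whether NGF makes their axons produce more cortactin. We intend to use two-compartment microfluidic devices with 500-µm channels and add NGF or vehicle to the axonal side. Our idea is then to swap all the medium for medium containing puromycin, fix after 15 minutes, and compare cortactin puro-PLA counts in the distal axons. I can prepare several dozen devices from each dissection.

Keep the NGF comparison, but deliver puromycin only to the axons. NGF can signal back to cell bodies, so with label everywhere, extra distal puncta need not mean extra distal translation.

Your channels do not settle the matter. In embryonic rat cortical neurons, Rtn-1C puncta appear in axons across 750-µm grooves when only the somatic compartment receives a 15-minute pulse. The mechanism is unresolved, as is whether chick neurons and cortactin behave alike. Begin with the amounts below, which come from the rat system, and let the sister devices tell you about yours.

1. After NGF or vehicle, give the axonal compartment 1.8 µM puromycin for 15 minutes, leaving the somatic medium free of it. Fix at once.
2. Photograph both compartments. Confirm that cell bodies have virtually no puncta in either treatment group.
3. For each group, include devices whose axons receive 40 nM emetine for the 90 minutes preceding the pulse. These set the background that a real signal must exceed.
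4. Verify the identity of the signal with siRNA against chick cortactin, restricted to axons for 24 hours. Look for a reduced count.
5. For both NGF and vehicle, pulse sister devices from the somatic side only, and again photograph both compartments. Axonal puncta above background reveal outward crossover. The directly labelled axons from step 1 should have the higher count.

Spread these conditions across each dissection and keep the imaging settings constant. Take your NGF result from the devices in step 1, whose interpretation holds however any outward crossover comes about.

Conclude that NGF increases local cortactin synthesis if, with axon-only labelling, the signal above emetine background is greater with NGF than with vehicle and the cell bodies remain virtually unlabelled.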